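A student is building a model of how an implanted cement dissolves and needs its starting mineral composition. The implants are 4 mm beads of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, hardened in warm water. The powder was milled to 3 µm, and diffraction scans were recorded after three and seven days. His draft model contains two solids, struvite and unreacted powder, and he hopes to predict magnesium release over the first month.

**What must he check before predicting release?**

He must check whether the beads contain appreciable struvite at all. With powder this fine, a glycerol paste may form chiefly dittmarite, which binds one water instead of six. Restricted water entry is the likely, though unproven, cause, and small beads are not exempt. He should include both hydrates, newberyite and Mg3(PO4)2 in Rietveld fits at both ages, then model the solids actually present.

**Can he assume that milling at least increased conversion?**

No, it may only have changed the product. He should divide each weight fraction by its molar mass and evaluate P/(P + 3R), where P sums the three products and R represents the remaining powder. Raw percentages mislead because bound water adds mass.

**What if the project requires injectable, struvite-rich material?**

He should remake it with powder near 13 µm, substituting about a quarter fines only if syringe force or cohesion demands it, and verify the phases again. Dissolution still needs measuring, since more struvite does not establish faster resorption.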